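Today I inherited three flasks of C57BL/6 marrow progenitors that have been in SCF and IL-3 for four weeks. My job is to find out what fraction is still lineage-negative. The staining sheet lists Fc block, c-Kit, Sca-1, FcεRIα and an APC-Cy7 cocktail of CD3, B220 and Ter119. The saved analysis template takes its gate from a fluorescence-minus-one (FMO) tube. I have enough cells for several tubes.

After four weeks, I expect mostly mast cells, which bind antibodies nonspecifically despite Fc block. The FMO cannot show binding by antibodies it omits, so it would make these dim cells look lineage-positive. I will prepare the full panel with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration, then gate above that tube's dim population. Every tube gets heparin with the Fc block, titrated to suppress binding without dimming fresh marrow positives. Since the evidence is qualitative, I will keep an isotype tube without heparin to check the effect.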